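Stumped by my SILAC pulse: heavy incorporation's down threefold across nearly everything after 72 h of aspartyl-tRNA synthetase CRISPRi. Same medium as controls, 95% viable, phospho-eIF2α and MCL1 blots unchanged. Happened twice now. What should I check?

Most likely the drop is real, because less charged tRNA-Asp slows protein synthesis and growth. After days of synthetase depletion, phospho-eIF2α and even a short-lived protein can look normal with most synthesis gone. Why is uncertain, but neither blot measures a rate. Phospho-eIF2α reports only one route to inhibition, and may never have risen or may have returned to baseline through feedback. MCL1 abundance depends on turnover as well as synthesis, and loading equal protein hides losses shared across the proteome. Arrested cells can also remain 95% viable.

Check with a 30-minute HPG or 35S-methionine pulse at 24, 48 and 72 hours, normalised per cell. Subtract a cycloheximide background (100 µM, added 30 minutes before labelling) and compare with your non-targeting guide. I'd prefer these labels to puromycin, which can mislead when elongation slows. Count cells and blot for the synthetase and ATF4 at the same times to catch any earlier stress response.

If short-pulse synthesis is near normal, compare doubling times and confluence. Over a long SILAC pulse, much of the heavy fraction reflects growth, so seed for matched density and correct for dilution by division.

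If growth matches too, suspect light amino acids diluting the precursor pool through recycling or reduced uptake. You can check your existing data by searching for missed-cleavage peptides with mixed labels. More heavy/light hybrids relative to fully heavy peptides means lower precursor enrichment, which you can correct for.

If synthesis is down, confirm with a second guide or cDNA rescue. To find protein-specific effects, use earlier or weaker knockdown and compare against low-dose cycloheximide matched for both depth and duration of inhibition, replacing drug and medium daily. Keep the unnormalised ratios, since median normalisation erases the global shift.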